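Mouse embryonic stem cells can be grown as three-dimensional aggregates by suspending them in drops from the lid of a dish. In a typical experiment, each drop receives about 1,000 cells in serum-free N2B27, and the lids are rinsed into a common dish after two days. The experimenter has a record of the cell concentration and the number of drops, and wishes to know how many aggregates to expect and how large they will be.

Photograph about ten intact drops shortly before rinsing, and count every aggregate in each. The mean count, k, must be measured because an N2B27 drop at this cell number typically produces several aggregates of unequal size. The familiar rule of one aggregate applies to drops containing serum and LIF, and to N2B27 in round-bottomed wells. Used here, it may understate yield severalfold while overstating size and uniformity.

Expected yield equals the number of drops × k × the fraction recovered. The average aggregate starts from at most 1,000/k cells. For equal spheres, diameter would be k^(-1/3) times that of a single aggregate, although real sizes will scatter.

Use the photographs to choose magnification, field count and a debris cutoff that retains small aggregates. Report counts per drop and the entire size distribution. If the pooled count falls well below the prediction, look for loss, fusion or an excessive cutoff.

The evidence for this behaviour is limited and qualitative, so no standard value of k can replace your own count.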